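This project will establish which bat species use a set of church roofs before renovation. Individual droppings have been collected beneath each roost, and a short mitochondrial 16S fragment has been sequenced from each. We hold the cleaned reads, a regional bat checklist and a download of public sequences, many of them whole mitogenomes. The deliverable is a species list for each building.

Validate the downloaded references before naming any dropping. Best-match assignment copies the reference's label, so an identical match to a misnamed mitogenome would place the wrong bat in a building with apparent certainty.

We will first tabulate checklist species against records spanning our fragment, seeking several independently identified animals per species. Gaps will be filled from voucher tissue or declared, because an unrepresented bat cannot compete for the match.

We will then extract the fragment from every record and infer a bootstrapped maximum-likelihood tree. References that join another species or lie far from their own will be quarantined. They will not be declared erroneous, as some may represent real lineages.

Among the retained records, distance will be calculated as differing positions divided by compared positions. The assignment threshold will lie in the gap between within-species and between-species values. Species with no gap will be reported together.

COI will be used to confirm each species at each building. Since the frequency of bad labels is unknown, we will also test the database on known bats withheld from it.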